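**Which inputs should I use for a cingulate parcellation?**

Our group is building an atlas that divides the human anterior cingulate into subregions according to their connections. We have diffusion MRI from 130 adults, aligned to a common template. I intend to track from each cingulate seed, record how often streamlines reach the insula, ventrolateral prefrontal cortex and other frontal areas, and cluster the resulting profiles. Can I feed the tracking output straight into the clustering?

**Best answer**

In deep frontal white matter, front-to-back bundles dominate orientation distributions, while weaker lateral orientations can be consistent across people. Streamlines follow the big bundles, so your profiles may lack real insular and ventrolateral connections.

Check those routes first. If they are scarce, sample everyone's aligned distributions along shared directions. Within the crossing white matter, divide each voxel's amplitude in each direction by its across-subject standard deviation, then retrack with unchanged settings. Evidence is limited, and multi-tissue deconvolution is untested, so check the routes against tracer anatomy and compare parcellations from both versions.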